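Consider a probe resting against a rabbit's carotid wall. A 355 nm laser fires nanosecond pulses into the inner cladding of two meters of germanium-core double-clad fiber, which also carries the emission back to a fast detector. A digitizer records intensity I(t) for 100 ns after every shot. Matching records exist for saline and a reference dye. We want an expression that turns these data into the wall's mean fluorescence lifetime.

Ultraviolet entering the core is probably absorbed quickly, while cladding light barely overlaps it. Fiber fluorescence therefore originates mainly at launch. Tissue emission trails it by Δt = 2nL/c, about 20 ns for group index n ≈ 1.5 and length L = 2 m.

Centroids combine by area, so a fiber fraction f shortens the apparent lifetime by roughly fΔt. To eliminate f, sum only from the valley between the pulses through the tissue decay. After baseline subtraction, τ = ΣtI(t)/ΣI(t) − t₀, where t₀ is the dye's gated centroid minus its lifetime. Verify that saline is flat there.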